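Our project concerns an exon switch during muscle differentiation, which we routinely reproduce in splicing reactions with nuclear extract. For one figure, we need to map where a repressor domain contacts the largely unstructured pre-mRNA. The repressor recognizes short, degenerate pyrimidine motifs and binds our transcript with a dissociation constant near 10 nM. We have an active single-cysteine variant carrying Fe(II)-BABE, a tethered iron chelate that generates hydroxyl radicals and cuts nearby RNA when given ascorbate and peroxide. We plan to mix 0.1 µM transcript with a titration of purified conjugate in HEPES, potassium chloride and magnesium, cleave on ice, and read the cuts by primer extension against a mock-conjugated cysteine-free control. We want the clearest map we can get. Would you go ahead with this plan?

My first question is whether the chemistry could mislead me. The variant is active, the mock-conjugated control covers stray iron and background primer stops, and cleavage on ice should limit degradation. HEPES scavenges some radicals, but cutting right beside a tethered source should survive that. I see no reason to stop there.

What else changes between the reaction where the switch works and this tube? All the other nuclear proteins disappear. I know that pre-mRNA in extract is covered with RNA-binding proteins, several of which compete for pyrimidine tracts. Here it is naked and largely unstructured, so nearly every short, degenerate motif is available. The 10 nM constant describes binding to the whole transcript and need not represent one special site. With RNA at ten times that concentration, most added conjugate will bind somewhere until the sites fill.

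Would the titration rescue the map? Low protein would prevent coating, but different molecules could still carry the repressor at different, similarly good sites, and primer extension would add them together. Flexible naked RNA can also bring distant segments past the iron. I could get cuts almost everywhere, all dependent on the tether and therefore all absent from the control. Carrier RNA would suppress weak binding, but would not reproduce the masking and partner contacts that may select the functional site.

So the purer reaction may well give the blurrier map. Extract is already available and supports the switch, and the tether means that only my repressor directs cleavage, however complex the mixture. Its drawback is lost signal, because glycerol and thiols quench radicals and catalase may consume peroxide. I can remove the small molecules, though weak cutting remains a risk.

I am moderately confident that the trade is worthwhile. I would titrate the conjugate into splicing reactions made with extract dialysed free of glycerol and thiols, confirm that it still represses the exon there, then chill, cleave and map against the cysteine-free control in that same extract.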